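Dear colleague,

Seeing many Foxl2-positive, Sox9-negative cells in a sex-reversing fetal mouse gonad, you might announce that ovarian granulosa cells are plentiful. Yet a different population, the supporting-like cells, expands in such gonads and satisfies the same staining rule, inflating the tally.

Similarly, γGT-Cre, a tool for deleting mouse genes in kidney, can also act in the spine while a limb bone tests clean. Deformities blamed on the kidney possibly arise locally. In both cases, a label picks out something that its original checks overlooked. Now consider your project.

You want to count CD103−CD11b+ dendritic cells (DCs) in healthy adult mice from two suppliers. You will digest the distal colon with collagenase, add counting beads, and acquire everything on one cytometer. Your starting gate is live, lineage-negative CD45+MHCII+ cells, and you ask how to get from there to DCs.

The customary next move, keeping CD64−CD11c+CD24+ cells, is your staining rule, and the colon is your unusual gonad. Its equivalent of the supporting-like cell is a macrophage without CD64, F4/80, CD88 or CX3CR1. You would overcount DCs and might mistake a macrophage difference for a DC difference.

Exclude Ly6C, CD64 and CD88, then gate CD11c+CD24+ and CD103−CD11b+ cells. Roughly 30% of this conventional gate is CD14+, but don't dump those cells, because some are true DCs. Plot CD14 against CD26, set aside the CD14+CD26− macrophages, and count both CD26+ populations, measuring their fraction in every mouse.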